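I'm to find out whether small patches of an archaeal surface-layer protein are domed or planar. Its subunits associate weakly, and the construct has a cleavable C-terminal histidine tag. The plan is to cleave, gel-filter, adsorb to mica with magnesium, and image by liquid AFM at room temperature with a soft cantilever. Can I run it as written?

I would be measuring the shape of something pliable while sticking it directly to something flat. When attraction to a support outweighs an object's stiffness, the object takes the support's shape. Here the mica could overpower the weak contacts between subunits, and I would call a domed patch planar.

That is probably why a microcompartment shell protein can lie flat when untagged and adsorbed with magnesium, yet curve when held by a flexible cationic tag. Mine belongs to another family, so this is only a suspicion, but it is cheap to check.

I'll keep the tag and linker on half of the preparation as a tether. That half goes onto mica first, at pH 6.5 so that the histidines carry some charge, starting with 50–100 ng. I'll omit divalent cations unless the lattice itself needs them. Then I'll take cross-sections through isolated islands and compare them with the cleaved half. Tethered patches should stand somewhat taller than the protein's structural thickness. If they also curve while the cleaved ones lie flat, I'll use the tagged preparation for the shape measurements.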